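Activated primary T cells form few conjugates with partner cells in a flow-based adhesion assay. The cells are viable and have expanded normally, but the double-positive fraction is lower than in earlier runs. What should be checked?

Check first whether the conjugates are being pulled apart before they reach the laser, since small handling changes are a common reason for a drop between runs. LFA-1 binding needs magnesium and warmth, so EDTA in the buffer, cold incubation or harder vortexing can all lower the count. Mix the cells 1:1 in warm medium containing calcium and magnesium, spin for a minute at about 100 g, and incubate at 37°C for 10 to 30 minutes. Resuspend with the same brief mix each time, fix immediately in 1 to 2% paraformaldehyde, and acquire at a low flow rate.

Look at the analysis too, as that costs nothing. An inherited singlet gate or tight scatter gate removes the very events you want. Reanalyse an old and a new file side by side, confirm that both dyes are bright and compensated, and express conjugates as a percentage of T cells, because the total double-positive fraction shifts with the mixing ratio.

Next, suspect the partner cells or stimulus. Overgrown or high-passage partners may present poorly or express less ICAM-1, and peptide or superantigen stocks can deteriorate. Use a fresh aliquot with log-phase, mycoplasma-negative partners, and stain for ICAM-1 and the relevant MHC.

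Finally, normal expansion doesn't guarantee normal adhesion. Match the day after activation to your successful runs, remove any beads, and rest the cells overnight, since recent stimulation lowers surface TCR.

One experiment should separate these possibilities. Run unloaded partners, loaded partners, loaded partners with EDTA as the background control, and a tube with about 50 ng/mL PMA or 1 mM manganese to activate LFA-1 without the TCR. If only the PMA or manganese tube works, the problem is antigen presentation or TCR signalling. If everything is low, examine a sample under the microscope. Plentiful pairs point to handling or gating, whereas few pairs point to buffer, LFA-1 or ICAM-1. If it remains unclear, thaw both cell types from a successful batch and cross them with the current ones.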